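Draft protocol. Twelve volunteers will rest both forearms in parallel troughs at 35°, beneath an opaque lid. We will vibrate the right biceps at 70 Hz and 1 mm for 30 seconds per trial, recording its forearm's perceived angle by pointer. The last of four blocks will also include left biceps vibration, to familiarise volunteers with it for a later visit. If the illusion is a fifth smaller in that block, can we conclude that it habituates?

Comments. The last block differs in more than its timing, because it also stimulates a limb aligned with the one being judged. Such a neighbour can affect perception without taking any part in the response, probably because the brain uses the contrast between the two sides as a cue to position.

Left biceps vibration would lessen that contrast just when you expect habituation. With parallel forearms it lowers the pointer-reported extension illusion by about 2–3°, roughly your fifth, so you could report habituation where there is none. Turning the left forearm outward largely abolishes this influence. Please revise as follows.

1. Assess habituation only across blocks with identical posture and right-arm vibration alone.
2. Move familiarisation to after the final measurement.
3. If two-arm trials must be included, rotate the left forearm outward by about 90° for all blocks, keeping it at 35°. Expect a residual reduction near 0.5°, and spread those trials evenly across the session.
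4. Confirm that the baseline has returned before each trial, since most of the illusion can persist 30 seconds after vibration ends.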